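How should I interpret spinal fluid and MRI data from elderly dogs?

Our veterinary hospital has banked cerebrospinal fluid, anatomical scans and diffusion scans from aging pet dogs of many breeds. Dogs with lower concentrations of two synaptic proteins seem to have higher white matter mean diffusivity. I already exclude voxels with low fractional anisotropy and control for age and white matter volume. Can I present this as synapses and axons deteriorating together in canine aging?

That conclusion could mistake roomy ventricles for linked tissue damage. Larger ventricles may dilute proteins while adding fast-diffusing fluid to white matter voxels, and your precautions don't rule that out. Regress ventricular volume on intracranial volume, then add the standardized residual to each protein's model, using the same dogs. Compare coefficients and confidence intervals before and after. If a coefficient shrinks substantially, describe it as inseparable from ventricular enlargement, which may itself reflect disease. The evidence is limited and comes from humans, so plot that residual against both measurements in your dogs.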